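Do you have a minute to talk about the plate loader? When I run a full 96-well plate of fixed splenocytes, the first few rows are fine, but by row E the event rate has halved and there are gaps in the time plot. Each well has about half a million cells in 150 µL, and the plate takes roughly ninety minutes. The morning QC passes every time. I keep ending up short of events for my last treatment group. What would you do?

My best bet is that the cells are settling while they wait. By row E they have sat for about 45 minutes, so the probe may be sampling depleted liquid and occasionally picking up clumps, which would explain the gaps. Morning QC wouldn't catch that.

Resuspend with a multichannel just before loading, and turn on mixing for every well. Three mixes of 75 to 100 µL is a reasonable start, or shake every few wells if your loader works that way. If it can't mix adequately, pause every two rows and pipette by hand. Filter through 40 µm mesh and run in PBS with 0.5 to 1% BSA and 2 mM EDTA. Also disperse the pellets thoroughly before adding fixative, because fixed clumps won't come apart later.

The next possibility is a partial clog building up during the run. To tell them apart, pause when the rate drops, remix the next well by hand and acquire it. If the rate recovers, it's settling. If it doesn't, run freshly mixed beads through the loader and compare with beads run at the start. Slow or erratic beads point to the fluidics, so clean the probe and sample line, prime, and add a wash after each row.

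If the gaps come mainly at the end of each acquisition, you may be drawing air. Check the volume in the late wells and leave 30 to 50 µL behind, or your loader's stated dead volume. If gaps persist after cleaning, check the sheath level and bleed the filter, then have the probe height and loader seals looked at.

For the next real experiment, load half a plate at a time and keep the rest cold and dark, with tubes as your fallback. Stop on a count in your gate of interest, with a volume limit, and spread the treatment groups across the rows so that any remaining drift doesn't land on one group.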